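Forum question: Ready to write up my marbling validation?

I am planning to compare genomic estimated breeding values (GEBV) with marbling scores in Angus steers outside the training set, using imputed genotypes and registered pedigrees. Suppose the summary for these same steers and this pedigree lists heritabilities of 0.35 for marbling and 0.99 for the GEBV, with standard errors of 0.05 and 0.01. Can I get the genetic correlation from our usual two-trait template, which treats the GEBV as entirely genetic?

Best answer: Yes. That template becomes a problem when a sizeable share of GEBV variation fails to follow the pedigree. This happens in some beef populations with imputed genotypes and recorded parentage, where GEBV heritability estimates run as low as about 0.4. Yours would be 0.99 with a tiny standard error, in the very animals you are analysing, so a near-zero residual is adequate. Run the template as it stands and write up the genetic correlation with its standard error.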